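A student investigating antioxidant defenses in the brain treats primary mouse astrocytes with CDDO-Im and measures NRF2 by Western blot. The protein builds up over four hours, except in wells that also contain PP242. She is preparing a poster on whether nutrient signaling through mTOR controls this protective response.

Such bands arise because NRF2 keeps being made while the activator slows its destruction. PP242 could interfere through any protein it inhibits.

**Does NRF2's brief lifetime implicate mTORC1?** No. Needing fresh synthesis does not mean needing mTORC1.

**What should she do first?** She should measure induction under rapamycin, starvation and, above all, Torin1 at equivalent mTORC1 suppression.

**What if only PP242 prevents it?** The effect is then probably off-target. That pattern can occur in HEK293T cells, but support is limited and differs among labs, so she must test astrocytes herself.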